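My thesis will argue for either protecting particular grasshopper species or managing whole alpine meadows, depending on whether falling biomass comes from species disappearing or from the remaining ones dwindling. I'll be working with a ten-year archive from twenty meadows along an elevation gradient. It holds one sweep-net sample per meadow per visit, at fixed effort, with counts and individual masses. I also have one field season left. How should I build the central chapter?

Split each sample into random halves, and let the difference between them define zero years of change. This shows how much turnover sampling can create without any decline. Subtracting a fixed-total shuffle of pooled years would remove real decline too.

1. Pool visits within each meadow-year. Of its N grasshoppers, allocate k at random, without replacement, to A and the others to B. Draw k from a Poisson distribution with mean N/2, repeating if a half would be empty.

2. Partition A against B. Species unique to A contribute their biomass as a negative loss, those unique to B contribute the gain, and shared species supply the rest. Divide loss and gain into richness (species lost or gained times their community's mean biomass per species) and identity (what remains).

3. Partition between years using the same halves, in biomass per half-sample. Start from each of years one to five, retaining lags with at least two year pairs.

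4. Regress sign(x)√|x| for each component on lag, including zero, interacting with elevation. Give meadow, starting year and comparison year random effects.

5. Fit 1,000 random subsets in which no meadow-year appears twice. Report the median and the 2.5th and 97.5th percentiles.

6. Refit without lag zero. Graph the baseline and sample coverage by calendar year, since both can fall with shrinking catches, and describe lost species as no longer detected.

Sweep-net halves haven't been shown to match field replicates, so spend your last season taking paired samples in several meadows. Pool and repeatedly split each pair. Keep halves if the real losses and gains lie within the splits' range, and use true replicates for the baseline if they consistently exceed it. For the unreplicated archive, trust trends that survive dropping zero. Then base your management argument on whether lost or persisting species carry more of that decline.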